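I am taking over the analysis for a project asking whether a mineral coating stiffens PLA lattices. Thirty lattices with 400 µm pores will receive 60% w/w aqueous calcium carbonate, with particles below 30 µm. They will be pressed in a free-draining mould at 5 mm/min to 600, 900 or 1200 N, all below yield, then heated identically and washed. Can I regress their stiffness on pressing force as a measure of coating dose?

Using force as dose assumes that resistance to the plunger reflects material delivered. Yet this is a slow compression of wet solids, with the liquid free to go. In that arrangement, load can build just as well against a drained layer lying outside the part, so the gauge says little about what went in.

At 5 mm/min, these lattices take up little carbonate even at 1200 N. Water loss is probably responsible, although that has not been established. My three doses could therefore all be close to nothing. I would fit a flat line and report that coating adds no stiffness, having hardly tested a coating at all.

The fabrication has to change before the regression can mean anything. Speed governs infiltration here, for all that the pores are so much larger than the particles. I will ask for displacement control at 100–200 mm/min, maintained right up to each target force, which cuts a 5 mm stroke from a minute to three seconds or less. We will measure overshoot on spares and lower the triggers to suit.

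For dose, I will use each lattice's mass gain divided by its final mass. With a 12 mm bore and 45 minutes at 155 °C, the 1200 N group should come out near 6–8%, and if it falls well short, I will check the actual plunger speed before touching force or slurry.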